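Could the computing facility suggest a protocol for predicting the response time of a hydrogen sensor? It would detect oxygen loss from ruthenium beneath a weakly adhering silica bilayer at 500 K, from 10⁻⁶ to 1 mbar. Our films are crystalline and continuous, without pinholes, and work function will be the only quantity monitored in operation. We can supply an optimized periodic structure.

Gas bypassing the film through holes would be the obvious concern, but your films have none.

We are more interested in the fact that the cover can shift without your readout locating it. A simulation must either permit or forbid such motion, and the barriers beneath can depend on that arbitrary choice.

For silica, the difference reaches about 0.7 eV in water formation, probably because of where the rings lie over the reacting atoms. It may be irrelevant at your lowest pressure and still distort the top of your calibration curve, in a direction we cannot assume.

We propose two sets of pathways built from your structure, neither with a frozen film. One frees all silica coordinates, and the other holds x and y at their starting values while z adjusts. Each includes hydrogen passing in through both layers and water passing out. We will solve separate kinetic models over your pressure span and give you both response curves. Absolute times will still need experimental calibration, but any gap between the curves will show at which pressures the film's position matters.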